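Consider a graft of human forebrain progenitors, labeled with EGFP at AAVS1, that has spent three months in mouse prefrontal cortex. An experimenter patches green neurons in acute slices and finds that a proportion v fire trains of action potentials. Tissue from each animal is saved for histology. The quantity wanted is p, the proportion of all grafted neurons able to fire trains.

A neuron enters this dataset only if its reporter is still visible, and differentiation can silence reporters even at AAVS1.

Of N human neurons, let fN be visible. These contribute vfN repetitively firing cells. The remainder contribute u(1 − f)N, where u is their own proportion firing trains. Adding and dividing by N gives

p = fv + (1 − f)u.

Taking v as the answer therefore incurs an error of p − v = (1 − f)(u − v). This vanishes if every neuron is visible or both groups behave alike. If silencing accompanies maturation, u exceeds v and maturity is understated. The same algebra holds for synaptic input. That direction is plausible but weakly documented, so both unknowns need measuring.

Obtain f for each animal by selecting STEM121-positive, NeuN-positive cells with EGFP concealed, then judging their native fluorescence against the live targeting threshold. Since u lies between zero and one, fv ≤ p ≤ fv + 1 − f, apart from sampling error.

Obtain u by recording and dye-filling nonfluorescent cells, retaining those subsequently stained as human neurons. Without these measurements, v characterizes green neurons alone.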